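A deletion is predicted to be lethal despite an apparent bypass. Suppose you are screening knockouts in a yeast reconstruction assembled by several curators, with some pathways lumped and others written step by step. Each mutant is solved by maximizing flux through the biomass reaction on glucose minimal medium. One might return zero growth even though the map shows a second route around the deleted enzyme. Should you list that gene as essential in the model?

Yes, provided it passes the ordinary checks on a knockout simulation.

The way reactions are written can change a lethality call when the objective adds up many fluxes, as happens in yeast with linear minimization of metabolic adjustment. Multiplying a reaction's coefficients by ten makes its flux ten times smaller, so it counts for less in the sum and a different route may win.

Your screen maximizes just one flux, biomass production. Rescaling an internal reaction, with its bounds converted to match, leaves every achievable growth rate achievable and adds no new ones. A maximum of zero stays zero, so neither a rescaling test nor a different objective is needed.

Work through the usual steps.

1. Confirm that the wild type grows with the same medium and uptake limits.
2. Read the gene-to-reaction rules. Close only reactions that cannot operate without the gene, leaving those supported by an isoenzyme open.
3. Set both bounds of each disabled reaction to zero and maximize biomass at steady state.
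4. Read the solver status. Distinguish an optimal value of zero from a failed run. If the problem is infeasible, see whether the mutant cannot meet a required flux, such as maintenance ATP use.
5. Trace the apparent bypass, checking reaction directions, compartments, transporters and cofactor regeneration. A connection on a map does not guarantee a route that can carry steady flux.
6. Add a temporary demand reaction for each biomass precursor in turn and maximize it to find what the mutant cannot make.
7. Correct any actual model errors, rerun, and compare growth with the cutoff used for the rest of the screen.

If growth remains below that cutoff, list the gene as predicted essential on glucose minimal medium and continue the screen.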